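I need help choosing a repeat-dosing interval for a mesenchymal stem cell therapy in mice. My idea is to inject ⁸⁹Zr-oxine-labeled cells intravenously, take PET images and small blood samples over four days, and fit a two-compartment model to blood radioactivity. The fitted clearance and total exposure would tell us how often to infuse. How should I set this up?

Collect the model's data under deferoxamine, giving 50 mg/kg intramuscularly 30 minutes before the cells and three times daily throughout, and keep an unchelated comparison group. Escaped ⁸⁹Zr circulates and lodges in bone, so an unchelated curve overstates cell exposure and would mislead your dosing. Deferoxamine lowers total blood signal about sixfold, roughly matching donor DNA counts.

Convert donor-specific qPCR to percent injected dose per gram as 100 × cells per gram ÷ cells injected. Compare areas under the curves, since good correlation can hide severalfold errors. If they agree, model the chelated curve. Otherwise, set the interval from qPCR.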